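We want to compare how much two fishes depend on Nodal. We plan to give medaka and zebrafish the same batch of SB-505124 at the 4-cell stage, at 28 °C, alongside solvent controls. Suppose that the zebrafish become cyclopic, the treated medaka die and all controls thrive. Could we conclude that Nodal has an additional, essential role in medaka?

Your design treats an identical starting stage as an equivalent test. Species may differ in when they tolerate a compound, though, and death alone cannot distinguish loss of its target from some other harm.

Medaka are indeed reported to disintegrate when given this inhibitor before the blastula stage, but nobody knows whether Nodal is involved. Healthy controls would clear only the solvent and handling. You would be presenting an unexplained drug sensitivity as an evolutionary difference in the pathway.

Make the comparison with medaka that stay intact. Keep the zebrafish schedule, but raise the medaka untreated to the blastula stage, checking for stages 10–11 at about 6–8 hours. Add just 7.5 µM and leave it in. At about 45 hours, expect missing somites, severe nervous system defects and frequent cyclopia. Compare those features between species, state the different regimens, and report disintegration as a separate outcome.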